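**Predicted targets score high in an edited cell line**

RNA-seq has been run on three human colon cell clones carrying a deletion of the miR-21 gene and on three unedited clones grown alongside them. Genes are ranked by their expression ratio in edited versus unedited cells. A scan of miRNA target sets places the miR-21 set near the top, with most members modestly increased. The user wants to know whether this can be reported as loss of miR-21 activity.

**Likely cause:** The deletion has released the targets from repression, as expected.

**Diagnosis:** Check what the ranking compares. When genes are ranked against one another by their level in a single sample, elevated targets do not show that a miRNA is any scarcer than one with unshifted targets. Such sets tend to have longer, GC-poorer 3′UTRs, which may contribute to their position. Here the ranking uses ratios between genotypes. The same genes, with the same UTRs, appear in numerator and denominator, so that concern does not apply.

**Action:** Proceed with ordinary target enrichment analysis. Remove poorly expressed genes and select conserved miR-21 seed-match targets. Compare their log ratios with those of the other expressed predicted targets, using a one-sided rank sum test for an increase. Confirm that no single clone drives the result and that unrelated target sets show no comparable movement. As with any knockout, verify that the mature miRNA is gone.

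**Reporting:** If these routine checks hold, describe the shift as derepression following miR-21 loss. Individual genes need further evidence to be called direct targets.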